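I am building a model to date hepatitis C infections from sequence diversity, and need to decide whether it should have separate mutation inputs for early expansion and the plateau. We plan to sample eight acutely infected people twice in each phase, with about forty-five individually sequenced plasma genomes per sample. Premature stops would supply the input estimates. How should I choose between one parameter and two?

Your choice depends most on how you turn stops into events. Acute hepatitis C has, in one infection at least, shown an identical stop in multiple genomes over time. At your depth such copies most likely come from one mutation. Treating each as new could inflate one phase and persuade you to add a parameter you do not need.

1. List every stop with its host, date, position, substitution and adjacent bases. Pool all four visits, so that repeats spanning the phases are visible.

2. Screen for host editing, including G-to-A changes at tryptophan codons. APOBEC3 generates matching stops independently in HIV-1 cellular DNA, which is a reason to look for editing in your data. Estimate any such sites separately, and combine their copies only with support such as shared rare mutations outside editing contexts.

3. For each other repeat, multiply the genomes sequenced from that host by the usual rate of that substitution. Treat it as one event if its copies greatly outnumber this expectation and it is restricted to that host, particularly if it spans visits. Otherwise, handle the site separately as a possible hotspot, artifact or coincidence, merging only if descent is supported.

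4. Allocate each event to the phase of its earliest detection. This is a bookkeeping choice that prevents one mutation from entering both phases.

5. Calculate each phase's rate as three times its events divided by the possible stop-producing substitutions, summed over its genomes. Omit the separated sites from both totals. Laboratory reverse transcription errors and inherited stops caught only once remain, so the absolute values are likely to be high.

6. Estimate the plateau-to-expansion ratio and its confidence interval with a count model that allows for host. Repeat this without merging, since we do not know that merged estimates lie closer to the truth.

Use two parameters if the merged analysis supports a difference large enough to alter your dates. If the difference appears only when every copy counts, keep one parameter and report the unmerged fit as a sensitivity analysis.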